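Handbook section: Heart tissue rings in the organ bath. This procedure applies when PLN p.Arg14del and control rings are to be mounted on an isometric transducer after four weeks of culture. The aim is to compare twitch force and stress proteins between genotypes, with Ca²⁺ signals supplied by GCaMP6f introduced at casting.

1. Leave half of each genotype's rings untransduced in every batch. In post-mounted tissues, prolonged GCaMP6f expression strengthens these mutants and lowers several stress markers, so labelling every ring risks understating the disease.
2. Match age, stretch, pacing and bath Ca²⁺, because each affects force.
3. Image the transduced rings as a separate treatment group, because their Ca²⁺ signals describe sensor-expressing muscle.
4. Take stress proteins and the deficit, 1 − (mean mutant force / mean control force), from untransduced rings, so that both reflect the mutation alone.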